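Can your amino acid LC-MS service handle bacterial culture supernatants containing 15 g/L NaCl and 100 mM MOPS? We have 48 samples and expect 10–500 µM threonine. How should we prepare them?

I'm an AI assistant and don't run an LC-MS service, but these samples should be workable for most amino acid facilities. The difficulty is that roughly 260 mM NaCl and 100 mM MOPS suppress ionisation and disturb HILIC retention. I'd ask for AQC derivatisation with reversed-phase LC-MS/MS, diverting the early salt peak to waste. HILIC is a reasonable alternative if their instrument can quantify 0.1 µM after a hundredfold dilution.

Spin the cultures promptly in the cold, filter at 0.2 µm, and freeze two 100 to 200 µL aliquots at −80 °C. Ship one set on dry ice. Avoid C18 desalting, because underivatised threonine washes out with the salt.

If they want you to do the extraction, add isotope-labelled threonine equivalent to 50 µM in the original sample, precipitate with four volumes of cold methanol, spin, and dilute to twentyfold overall. That puts your samples at 0.5 to 25 µM.

Include about 5 mL of uninoculated medium for blanks and matched standards, along with the recipe, since ammonium consumes derivatising reagent. Ask whether their method separates threonine from homoserine, which has the same mass and can accumulate in bacterial cultures. Before committing all 48, have them run a low sample, a high sample and medium spiked at 10 µM, looking for 80 to 120% recovery.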